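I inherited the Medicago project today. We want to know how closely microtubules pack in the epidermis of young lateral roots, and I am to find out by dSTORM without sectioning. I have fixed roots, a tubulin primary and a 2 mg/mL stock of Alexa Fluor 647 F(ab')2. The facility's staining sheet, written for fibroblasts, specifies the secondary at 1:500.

That works out to 4 µg/mL, which worries me. Fibroblasts lie against the glass, whereas my filaments sit behind a wall. I will have to illuminate more deeply, exciting dye outside the focal plane on top of autofluorescence. Some dyes are always on, too, so crowded bundles will produce blinks that a single-emitter fit cannot separate. I could end up with no recognizable filaments.

The change that matters most is far less secondary. I will leave the primary at 1 µg/mL and start the secondary at 1:50,000, or 0.04 µg/mL, with other roots at 0.02, 0.1 and 0.4. All will get light wall digestion and 20 minutes in 1 mg/mL sodium borohydride beforehand.

If I see haze and merged flashes, I will dilute further. If clean blinks trace broken lines, I have gone too far or damaged the tissue. I want the most precise localizations that still form continuous filaments, perhaps at 0.04-0.1 µg/mL. That range comes from Arabidopsis and has not worked for everyone, so my own series must decide.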